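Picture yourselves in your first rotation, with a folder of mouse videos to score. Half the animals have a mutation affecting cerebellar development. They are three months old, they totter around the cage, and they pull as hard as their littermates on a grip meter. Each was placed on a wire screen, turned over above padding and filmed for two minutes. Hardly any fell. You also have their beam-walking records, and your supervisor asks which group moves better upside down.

Most of you would give a penalty whenever the back feet come off. But think about children on a climbing frame. Who hangs by the hands with legs swinging? Usually the confident one. Something similar probably happens here. Healthy mice roam and now and then hang by their forelimbs, while ataxic mice hardly ever do. Your penalties would pile up on the healthy animals.

So get someone to code the files, and count each time the hindpaws leave while the forepaws stay put. For now, more means better. Never mix that number into the errors. If a mouse plainly reaches for a wire and misses, or loses its grip and drops straight off, write that down elsewhere. Front paws letting go get a column too, and we make no prediction about it.

What are the ataxic mice doing meanwhile? They hold on and stop, then move, then stop again. Count those stops and add up the seconds. Here, more means worse. They are short, often under three seconds, so a three-second rule would throw away much of what you came for. Try one second on some coded pilot videos, choose your threshold, and stick with it.

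You still write down time to fall and how many lasted the two minutes. Just remember that climbing and clinging both get a mouse to the finish, so a tie there doesn't clear the mutants. And if some hang much longer than others, divide the counts and the stopped time by each animal's time on the screen.

Now, how sure am I? The evidence is thin, so get out those beam records. Run Spearman correlations for each measure in the controls, then in the mutants. Pool them and you may simply rediscover genotype. If the mice that let go are the ones that stumble or fall early, you may be looking at failures after all.

Finally, we don't know that they let go on purpose, and a tired or incurious mouse could score like an ataxic one. And all of this assumes strength. In a very weak or paralysed animal, trailing legs may be just as bad as they look.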